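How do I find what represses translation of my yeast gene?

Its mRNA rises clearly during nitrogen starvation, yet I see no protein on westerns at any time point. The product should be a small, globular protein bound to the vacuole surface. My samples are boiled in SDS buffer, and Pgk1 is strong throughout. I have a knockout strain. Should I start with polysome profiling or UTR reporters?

First check that the protein is really missing. Boiling can wipe out the signal of even a globular membrane-associated protein while sparing Pgk1. Lyse starved wild-type and knockout cells cold with protease inhibitors, add reducing Laemmli buffer, and split each lysate. Compare 10–15 minutes at room temperature with 5 minutes at 95 °C, loading equally on one gel. This effect is sparsely documented, so yours may show no difference. However, a band that appears only unheated, and never in the knockout, would mean repeating the time course unheated before proposing translational repression.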